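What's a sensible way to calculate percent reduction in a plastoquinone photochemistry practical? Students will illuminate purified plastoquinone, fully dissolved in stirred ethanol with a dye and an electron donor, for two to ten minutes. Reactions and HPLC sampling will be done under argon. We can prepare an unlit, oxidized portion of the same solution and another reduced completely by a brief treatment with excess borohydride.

Best answer: Reoxidation by air is the first thing people will mention, and your argon deals with it.

A quickly made endpoint for a slower treatment might also give pause. Such an endpoint falls short if it reaches only one compartment while a second feeds in gradually. That is probably why Chlamydomonas cells, which store spare plastoquinone, can have more of it reduced after five minutes of moderate light than after 30 seconds of saturating light.

For this to happen, though, some molecules must be out of the reference's reach. A stirred solution has no second compartment. Every molecule that the light could reduce in ten minutes is also available to the borohydride.

Use ordinary two-point scaling. Subtract the unlit portion's plastoquinol signal from each sample's, divide by the difference between the reduced and unlit portions, and multiply by 100. Your students can read that as a literal percentage.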